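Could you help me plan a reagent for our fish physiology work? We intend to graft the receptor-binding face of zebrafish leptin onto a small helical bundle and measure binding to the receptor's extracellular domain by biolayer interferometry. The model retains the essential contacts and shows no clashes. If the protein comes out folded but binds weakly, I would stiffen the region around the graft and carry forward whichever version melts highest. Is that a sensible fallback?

Reinforcing the motif and choosing by melting temperature is the usual response, but it overlooks distant sites and selects for the wrong property. A graft can remain helical at 90°C without binding. Meanwhile, a disulfide far from the motif can improve apparent affinity over tenfold and outdo nearby ones, even in a parent that melts near 70°C. This is known for one far-end pair in a designed three-helix bundle, so for your leptin graft it is a candidate to test.

1. Find residue pairs in your model at a suitable distance for a disulfide, excluding receptor contacts.
2. Choose several, spread over the bundle. Above all, include a pair of scaffold residues linking the far ends of the helices that carry the motif. Add others near the motif and midway along.
3. Make a separate construct for each pair, since extra cysteines can mispair.
4. Isolate each monomer by size exclusion and verify it on a non-reducing gel.
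5. Measure every variant and the parent over a concentration series. Include any variant you made purely for stability, because you cannot assume its affinity is unchanged.
6. Run zebrafish leptin as the positive control, and repair the assay if it fails. Even a rescued graft may bind much more weakly than leptin does.
7. If no variant improves, check that the disulfides formed, for example with a free-thiol assay. Then try new positions or redesign.

A win will not tell you why the bond helped. It might hold the motif in its binding shape more often, though that idea is untested. Less probably, linked dimers might grip two receptors on the sensor and exaggerate the gain.

Before reporting an affinity, repeat the measurement in solution. If the advantage holds, take that variant forward. If it disappears, rank the set in solution and use that winner.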